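To find how much polymer coats a batch of carbon nanotubes, chemists heat it in oxygen and record the weight lost. With polyamine coatings the answer comes out high, probably because coated tubes burn at temperatures that bare ones survive. Measuring nitrogen, which is concentrated in the polymer, avoids the problem.

The general difficulty is that an indiscriminate measurement collects contributions that a simple blank may never display.

**Worked case**

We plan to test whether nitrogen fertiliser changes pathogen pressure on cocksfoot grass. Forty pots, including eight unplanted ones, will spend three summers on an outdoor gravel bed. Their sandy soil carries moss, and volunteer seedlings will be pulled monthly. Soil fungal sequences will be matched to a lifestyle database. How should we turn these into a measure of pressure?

The database offers a category wider than our target, and adding up such a category attributes everything inside it to that target. "Plant pathogen" reads are our weight loss, cocksfoot pathogens our polymer, and moss parasites our nanotube carbon. Unplanted pots, like bare tubes, need not behave as the combined system does. The sum may therefore exaggerate pressure on cocksfoot, creating or hiding a fertiliser effect.

We have no marker as tidy as nitrogen content, so we must sort by host. An apparent guild response can be mainly one taxon, probably living on the moss that weeding spares, even when unplanted pots lack it. Record moss cover, split the guild into variants and genera, and rank their contributions to the fertiliser difference. Verify the leaders' identities and hosts. Fit abundance and diversity models with and without the dominant taxon and specialists on other plants. If the effect vanishes, report it as that taxon's response.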